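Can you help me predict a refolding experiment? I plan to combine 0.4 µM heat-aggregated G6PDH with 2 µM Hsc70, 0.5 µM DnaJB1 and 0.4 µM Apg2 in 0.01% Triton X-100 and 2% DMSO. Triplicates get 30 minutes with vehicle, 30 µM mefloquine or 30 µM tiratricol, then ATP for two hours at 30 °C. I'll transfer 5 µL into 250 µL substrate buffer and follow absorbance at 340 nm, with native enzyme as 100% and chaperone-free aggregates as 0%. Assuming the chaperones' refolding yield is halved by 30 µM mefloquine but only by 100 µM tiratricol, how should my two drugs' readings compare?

I'll start with what the assumed potencies predict. Mefloquine at 30 µM leaves half the vehicle yield. For tiratricol, a simple inhibition curve gives 1/(1 + 30/100), or about 77%, and a steeper curve with a Hill slope of two gives about 92%.

Now I imagine getting the wrong answer while the native, aggregate and vehicle controls all look fine. None of those contains drug, so they would miss a direct effect on G6PDH. But transferring 5 µL into 250 µL dilutes each drug 51-fold, to about 0.6 µM. A reversible inhibitor would need low-micromolar potency or better to matter there, and I have no reason to expect that of either compound. Inactivation during the incubation could survive dilution, but neither drug is an obviously reactive molecule, and the Triton discourages colloidal aggregation. Their absorbance at 340 nm after dilution is also negligible. I consider this unlikely, and native enzyme carried through with each drug would settle it cheaply.

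Could the Triton instead hide these lipophilic drugs in micelles? At 0.01% it is roughly 0.16 mM, somewhat below its micelle threshold, so I wouldn't expect enough sequestration to change the comparison.

I also wonder whether the readout could flatten the differences. The assay contains about 8 nM G6PDH, which when fully native could give a rate on the order of one absorbance unit per minute, depending on its source. That is manageable if I read promptly and use the initial linear slopes.

So I expect mefloquine to give the lower reading, about 50% of vehicle after subtracting the aggregate background, and tiratricol roughly 75 to 80%, or higher if its curve is steep. On your native-enzyme scale, both are multiplied by the vehicle recovery. If vehicle recovers 40%, for example, I'd expect about 20% with mefloquine and 31% with tiratricol.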